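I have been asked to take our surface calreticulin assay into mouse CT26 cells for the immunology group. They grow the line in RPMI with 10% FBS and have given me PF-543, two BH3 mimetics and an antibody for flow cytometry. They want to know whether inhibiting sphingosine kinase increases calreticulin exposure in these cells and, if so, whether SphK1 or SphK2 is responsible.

I could read the isoform from the dose, since PF-543 reaches SphK1 at nanomolar levels and SphK2 at micromolar levels. But their serum contains sphingosine-1-phosphate (S1P), the very product I am trying to remove. Cells could keep receiving it with SphK1 fully blocked, so a micromolar requirement would prove nothing about SphK2.

My first experiment therefore needs delipidated serum. After 24 hours in complete medium, I will rinse and treat in 5% delipidated FBS, with 5% ordinary FBS alongside. In each, I will titrate PF-543 with and without a submaximal dose of the mimetics, then divide the combination signal by the signal from mimetics alone.

The deciding dose is 100 nM. Enhancement there in delipidated serum would support SphK1 inhibition being sufficient. I will favor SphK2 or another target only if micromolar drug is still needed after lipid removal, with SphK1 inhibition confirmed.

Masking by S1P is unproven, and mouse cells may differ. I will check whether albumin-bound S1P, restored to the ordinary medium's level, suppresses the effect, and confirm the isoform genetically in delipidated serum.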